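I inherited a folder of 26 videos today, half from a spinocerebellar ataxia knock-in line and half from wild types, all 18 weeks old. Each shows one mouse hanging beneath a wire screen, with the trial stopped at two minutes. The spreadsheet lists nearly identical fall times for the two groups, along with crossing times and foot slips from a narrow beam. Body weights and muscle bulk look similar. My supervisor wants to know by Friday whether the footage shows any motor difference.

My first impulse is to count every loss of foot contact as a mistake, but that could reverse the answer. A healthy mouse roams the screen and sometimes hangs by its front paws alone, probably because it has support to spare. An ataxic mouse with adequate strength keeps its back feet hooked on and stalls. Hindlimb releases could be ten or more times as common in the wild types.

I will have someone recode the filenames so that I score blind, then work in this order.

First, I will mark a hindlimb release whenever the back paws leave the screen while the front paws stay on. My working interpretation is that more means better function. These never enter an error sum. Clear missed grasps and lost grips that lead straight to a drop get their own tallies.

Second, I will count the times each mouse stops moving and add up their duration, with higher values meaning worse function. A typical stop may be shorter than 3 s, so a 3 s rule would lose many. I will try 1 s on coded pilot clips and lock the threshold before full scoring.

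Third, I will list forelimb releases separately, as neither good nor bad.

Fourth, I will report latency and the number lasting two minutes. Matching times near that ceiling cannot show that the knock-ins are normal. If individual hang times vary much, I will divide counts and immobile seconds by time on the screen.

Finally, I will calculate Spearman correlations with beam slips and crossing time, one genotype at a time, since pooling could create an association from the group difference alone. If frequent releasers cross badly or drop early, I must reconsider releases as failures.

Friday's summary should say that this scoring has thin support, that releases are not proven voluntary, and that fatigue or reduced exploration could produce the same pattern.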